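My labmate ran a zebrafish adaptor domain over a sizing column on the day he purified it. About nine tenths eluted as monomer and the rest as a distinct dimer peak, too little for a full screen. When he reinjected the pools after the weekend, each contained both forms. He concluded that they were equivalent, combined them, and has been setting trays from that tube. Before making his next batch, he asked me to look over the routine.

He should keep the forms apart. Exchange this slow makes fresh pools different samples, and possibly only one crystallizes, and only before it drifts. Nor must dimer stay scarce, since it can overtake monomer within days. He should refrigerate half the next batch at several mg/mL and track the dimer's share of the combined peak area daily for at least three days. When it plateaus, or earlier if the protein deteriorates, he should repeat size exclusion and immediately screen both pools identically. Evidence here is limited, so either could succeed.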